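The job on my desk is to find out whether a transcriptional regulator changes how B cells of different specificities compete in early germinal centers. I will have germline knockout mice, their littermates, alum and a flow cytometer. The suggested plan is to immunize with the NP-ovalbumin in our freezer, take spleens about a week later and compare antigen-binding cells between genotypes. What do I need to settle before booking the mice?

Above all, I need to know how much NP that ovalbumin carries. At around 19 per molecule, OVA binders fall below roughly 2% of day 8 germinal center B cells, most likely because dense hapten gives NP-specific cells an avidity advantage. A knockout that strengthens dominance can then be indistinguishable from its littermates.

First, I will try the freezer stock in a few wild-type mice. If both specificities are well represented, it can serve as one arm. If OVA binders barely register, I will set it aside. The pair I want is about NP9, which favors NP but retains many OVA binders, and about NP3, which favors OVA.

To make them, I can react NP-OSu, at 100 mM in DMSO, with OVA at 10 mg/mL in pH 8.0 carbonate buffer overnight at room temperature. Linker-to-protein molar ratios of 1:1 for NP3 and 5:1 for NP7 to NP9 are only opening guesses, since those loadings exceed the linker added. After removing free hapten, I will calculate (A430/4230)/(A280/30590) and adjust the linker if I miss. The value is nominal because it neglects NP's absorbance at 280 nm.

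Next, each genotype gets each conjugate in separate groups, at 100 µg intraperitoneally, mixed 1:1 with alum. On day 8, I will make fresh tetramers by combining singly biotinylated OVA and streptavidin-APC at a 4.1:1 molar ratio for two hours on ice. Splenocytes get germinal center markers, NP-PE at 1:200 and tetramer at 1:100 to 1:200. For every mouse I will log both frequencies, their ratio and germinal center size.

If knockouts lean further toward NP with NP9 and further toward OVA with NP3, that supports exaggerated dominance. If they lean the same way with both, I will count naive precursors.

I will book the small pilot now and plan the main experiment as four groups.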